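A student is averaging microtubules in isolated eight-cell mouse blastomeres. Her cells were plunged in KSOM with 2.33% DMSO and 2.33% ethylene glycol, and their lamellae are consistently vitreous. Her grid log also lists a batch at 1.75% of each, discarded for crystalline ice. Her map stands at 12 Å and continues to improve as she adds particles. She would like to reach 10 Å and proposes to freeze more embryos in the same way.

**1. Estimate the particle requirement first. How is this done?**

She should refine random subsets of her data, using independent half-sets, and record the resolution d for each particle count N. A line fitted to 1/d² against ln N has slope 2/B. The requirement is then:

N(target) = N(current) × exp[(B/2)(1/10² − 1/12²)], with B in Å².

Subtracting the particles she already has and dividing by her usable yield per embryo gives the number of additional embryos. She should allow for lost grids and update the estimate during collection.

**2. Should she change the freezing medium before investing in more data?**

No. A change is called for when single blastomeres are frozen at the intact-embryo dose of 7.5% of each agent. That roughly threefold excess passes every ice check while eroding contrast and alignment. Her cells are already at 2.33%, and the discarded batch shows that 1.75% fails on her equipment. She is working close to the threshold, so her proposal is sound.

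**3. How should she prepare the additional cells?**

She should repeat her routine. The zona is dissolved in acidic Tyrode's solution for about 10 seconds, and the embryos go through five changes of KSOM. They spend no more than 2 minutes at 37°C in PBS with 0.5% trypsin and 1 mM EDTA. After five brief changes of PBS with 4% BSA and 0.5 mM EDTA, they are separated in that solution using a 50 µm pipette.

The cells then receive two 3-minute baths in KSOM, the first with 1.75% of each cryoprotectant and the second with 2.33%. She distributes them sparsely, in 2–3 µL, on glow-discharged 200-mesh gold R2/2 grids. Blotting takes about 6 seconds at 25°C and 95% humidity, and the grids should enter ethane within ten minutes of the start of dissociation. Milling and imaging continue as before.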